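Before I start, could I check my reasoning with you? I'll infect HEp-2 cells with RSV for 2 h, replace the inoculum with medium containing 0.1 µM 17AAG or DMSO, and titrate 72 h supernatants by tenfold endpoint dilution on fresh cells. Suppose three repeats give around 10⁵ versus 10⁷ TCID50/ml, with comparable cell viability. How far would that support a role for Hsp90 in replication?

A fall from 10⁷ to 10⁵ TCID50/ml is a hundredfold loss of infectious yield, well beyond the resolution of tenfold endpoint titration. Because the drug is added after inoculation, an effect on initial attachment or entry is unlikely, and comparable viability argues against simple loss of producer cells.

One alternative is that 17AAG directly inactivates released particles. To explain the result, it would have to destroy about 99% of infectivity beyond the normal decay that also occurs with DMSO. The compound acts at the ATP pocket of Hsp90, and at 0.1 µM there is no good reason to expect it to disrupt an envelope or damage virions on that scale. Incubating cell-free virus with drug could formally exclude this, but the interpretation need not wait for it.

Carryover into the titration is another possibility, since the supernatant still contains inhibitor. However, the treated endpoint lies at roughly a ten-thousandfold dilution, where 17AAG would be about 10 pM. That is far too little to shift the endpoint by two logs, even if the first wells are affected.

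The result would therefore be good pharmacological evidence that Hsp90 activity is needed for efficient production of infectious RSV in HEp-2 cells, supporting a role in replication in the broad sense. It would not identify the step, because a 72 h yield combines RNA synthesis, protein maturation, assembly and spread over several cycles. A structurally unrelated Hsp90 inhibitor would strengthen the target assignment, while single-cycle RNA measurements would be needed to claim an effect on genome replication specifically.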